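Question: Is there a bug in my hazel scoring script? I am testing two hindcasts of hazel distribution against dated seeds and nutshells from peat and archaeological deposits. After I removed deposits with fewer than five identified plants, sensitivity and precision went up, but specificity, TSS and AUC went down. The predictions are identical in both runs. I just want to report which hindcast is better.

Best answer: Fossil lists reflect what grew, survived burial and was identified, all of which vary by place. Long lists, with or without hazel, can therefore concentrate in predicted-suitable areas. Deleting short ones then removes both correct absences and missed presences, producing your pattern without any bug. This is not established as general, so check whether long lists are predicted suitable more often, treating presences and absences separately. Keep thresholds from modern data, rescore at minimums of one through five, and report counts, prevalence and whether the ranking holds. Do not expect better discrimination.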